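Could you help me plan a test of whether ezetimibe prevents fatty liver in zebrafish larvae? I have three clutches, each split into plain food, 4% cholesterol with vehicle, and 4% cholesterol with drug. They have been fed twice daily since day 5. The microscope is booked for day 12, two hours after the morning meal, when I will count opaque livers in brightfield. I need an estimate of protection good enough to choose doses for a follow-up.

Move your booking to day 14 so that every group goes about 48 hours without food. In recently fed larvae, up to about a third of responders look clear, which leaves you unable to tell protection from opacity that has yet to appear. Day 13 would barely help, since a one-day fast still misses around a quarter.

1. On day 12, feed at 08:00 and transfer everyone to clean, food-free water at 10:00.
2. Withhold all meals until you anesthetize and image at 10:00 on day 14.
3. Hold illumination, exposure and white balance constant. Record each visual score and the ratio of liver to adjacent muscle mean gray value, which falls as livers darken.
4. Verify that plain-food siblings remain clear, because starvation alone can produce fatty liver.
5. Compare drug with vehicle within each clutch, confirming lipid differences in a subset with Oil Red O.

Support for this schedule is modest and strains vary, so image some individually housed larvae at 0, 24 and 48 hours. Report the drug's effect on fasting-associated steatosis, giving the fast's duration.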